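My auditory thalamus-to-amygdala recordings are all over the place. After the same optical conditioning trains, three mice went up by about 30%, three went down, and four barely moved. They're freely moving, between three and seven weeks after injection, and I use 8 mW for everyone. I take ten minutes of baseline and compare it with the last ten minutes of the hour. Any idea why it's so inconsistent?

Most likely, 8 mW is a different stimulus in each mouse. Expression is still rising between three and seven weeks, especially in terminals, and fiber placement adds variation. The same train can therefore potentiate a strongly driven pathway and depress a weakly driven one, while saturated test responses barely move. Use a narrow window, such as five to six weeks, and run an input-output curve in each animal. Test at 40 to 50% of maximum and set induction power from that curve too.

Behavioral state and drift come next. A mouse exploring at baseline may be asleep an hour later, which alone could change responses this much. Habituate to the tether, test every 30 seconds until you have 30 minutes stable within about 10%, and compare quiet waking periods.

Also check whether responses follow the train. ChR2 often fails above about 40 Hz, so faster trains call for oChIEF or Chronos.

Before collecting more, plot each full time course, and plot the change against weeks since injection, baseline amplitude and placement. A step after conditioning suggests plasticity, whereas a trend already present in baseline suggests drift. Then run a session with test pulses only. If that also swings by 30%, your three groups may just be noise around no effect, and pairing the light with footshock would be a useful positive control.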